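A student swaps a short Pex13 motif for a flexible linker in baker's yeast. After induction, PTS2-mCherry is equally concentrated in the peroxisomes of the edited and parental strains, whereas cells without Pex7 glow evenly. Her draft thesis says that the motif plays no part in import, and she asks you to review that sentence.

Does her evidence support the sentence? It does not. Extra Pex7 can compensate for faulty transport, and a knockout cannot reveal that reserve.

Which experiment matters most? She should cut Pex7 to about a tenth in both strains, verify that the parent still imports, and repeat the imaging. A mutant-specific PTS2 loss with intact PTS1 import shows that the motif matters when carrier is scarce.

How could she detect trapping? She should blot organelle pellets and total lysates at native expression. Proportionally more pelleted Pex7 in the mutant suggests failed recycling.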